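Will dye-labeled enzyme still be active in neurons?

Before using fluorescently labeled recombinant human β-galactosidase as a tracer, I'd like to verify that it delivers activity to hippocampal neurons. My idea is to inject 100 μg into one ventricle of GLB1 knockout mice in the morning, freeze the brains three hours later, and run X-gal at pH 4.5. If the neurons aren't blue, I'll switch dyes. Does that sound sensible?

You could end up discarding a perfectly good dye. Even unlabeled enzyme leaves those neurons unstained at 3 hours, and at 24 too, with activity showing around vessel-like structures instead. On the injected side, they turn blue at 48 hours. This is a visual finding with no numbers attached, and whether your conjugate keeps the same pace is an open question.

Set up 24-hour and 48-hour collections with two or three knockouts apiece, and add matching mice given unlabeled enzyme. Develop all sections at once, with wild-type and uninjected knockout controls, and identify neurons with a marker.

Where wild-type tissue develops but an injected brain is wholly blank, check the injection and that preparation's activity. Where vessels alone develop at both times, 72 to 96 hours is worth a try, with no assurance that it helps. Suspect the label if unlabeled enzyme stains neurons and the conjugate still does not.

Drop the three-hour test, and judge the dye at 48 hours unless your pilot points to another time.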